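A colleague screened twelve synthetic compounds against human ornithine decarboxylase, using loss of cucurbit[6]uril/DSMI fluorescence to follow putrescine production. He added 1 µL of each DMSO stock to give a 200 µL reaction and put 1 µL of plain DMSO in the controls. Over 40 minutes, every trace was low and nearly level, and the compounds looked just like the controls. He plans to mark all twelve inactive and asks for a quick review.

Cut DMSO to about 0.005% or less at detection before judging these compounds. It competes with DSMI for cucurbit[6]uril, halving fluorescence near 0.056%, so his 0.5% leaves roughly a tenth. Matched controls lose their window too.

He should use aqueous stocks, or run reactions without reporter, dilute timed aliquots at least 100-fold into it and read promptly. Standards with matching substrate and solvent must show that the diluted putrescine remains detectable. Because the limit is approximate, he should confirm that enzyme-free vehicle and solvent-free wells have similar brightness and respond similarly to added putrescine.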